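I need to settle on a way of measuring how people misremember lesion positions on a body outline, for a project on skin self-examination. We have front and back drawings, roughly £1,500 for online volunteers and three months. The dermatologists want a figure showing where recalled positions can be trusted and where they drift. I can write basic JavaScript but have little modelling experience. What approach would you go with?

I'd measure errors directly across the body and map them, which needs little modelling and shows how far off a single recollection is.

1. Choose about 150 evenly spread locations per drawing, adding extras where the dermatologists care most.

2. In jsPsych, show a spot for one second, blank the screen for three, then collect a click on the slightly shifted outline. Require a computer and save coordinates relative to the drawing.

3. Give each volunteer 80 random locations, plus five visible-spot trials to check attention, taking about 12 minutes.

4. Pilot with 30 people, then recruit 400. At roughly £2.50 each including fees, that leaves a reserve and gives about 100 responses per location.

5. Draw arrows for average drift, and colour locations by the percentage of responses within a tolerance agreed beforehand with the dermatologists. Count left/right swaps separately, as they distort averages, and check that two random halves of the sample give similar maps.

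Allow a month each for building, collecting and analysing.

If the main interest is where memories end up, use serial reproduction, where each response becomes the next volunteer's target. It reveals attracting spots clearly but exaggerates single-recall drift and needs a server.

Label the figure as short-term memory on drawings, since recalling one's own skin weeks later may differ.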